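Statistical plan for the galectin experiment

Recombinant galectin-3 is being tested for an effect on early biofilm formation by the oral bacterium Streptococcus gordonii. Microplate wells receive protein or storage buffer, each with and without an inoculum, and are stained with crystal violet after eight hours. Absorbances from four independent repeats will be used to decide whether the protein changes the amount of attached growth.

Sterile medium with buffer will serve as the blank for both treated and control cultures, and we will test the treated-minus-control difference across repeats. Sterile galectin wells will not be subtracted. A protein can stain more heavily alone than with bacteria present, so that subtraction could manufacture inhibition. We will show all four raw groups and report sterile galectin minus sterile buffer separately as interference. If the cultures stain alike, we will conclude that there is no detectable change in staining, however dark the protein-only wells are.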